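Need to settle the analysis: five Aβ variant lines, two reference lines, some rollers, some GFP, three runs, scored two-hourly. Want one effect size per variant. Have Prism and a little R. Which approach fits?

I'd fit an accelerated failure time model in R. It gives one time ratio per variant, where 0.80 means paralysis in 20% less time than the reference, and handles two-hourly scoring properly.

1. Pair each variant with the wild-type Aβ reference sharing its marker. Rollers tend to paralyze later than intestinal GFP lines with the same inducible construct, so a mismatch can mimic or hide protection. Without a match, you can't separate variant from marker effects. Don't pool the references or use their gap as a correction, since it may differ between lines.
2. Enter one row per worm with line, run, unique plate ID, last time moving (left) and first time paralyzed (right). Use NA for right if it was lost or never paralyzed, and for left if it was down at the first check.
3. Load the survival package and, for each marker group, set the reference as the first factor level and fit `survreg(Surv(left, right, type="interval2") ~ line + factor(run) + cluster(plate), data=d, dist="lognormal")`.
4. Exponentiate the line coefficients and their confidence limits, and apply Holm's correction to the five p-values.
5. Plot Kaplan-Meier curves by run in Prism to check that effects agree. Clearly crossing curves mean a single ratio will mislead.

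If you have only one plate per line per run, or prefer Prism, calculate each run's log ratio of variant to marker-matched reference median, then back-transform the mean and its 95% interval. With three runs, expect wide intervals. Either way, one line per variant leaves expression level as a possible explanation, so measure Aβ before crediting the mutation.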